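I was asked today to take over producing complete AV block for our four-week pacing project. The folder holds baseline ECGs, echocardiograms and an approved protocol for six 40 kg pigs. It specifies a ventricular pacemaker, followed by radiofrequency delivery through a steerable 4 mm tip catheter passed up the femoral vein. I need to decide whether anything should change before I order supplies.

Does that electrode worry me? In open-chest rats, a buried live needle can adhere and rip the wall, while a broad blunt tip crowds the aorta, hence the 0.8 mm surface wire. But my catheter rests against the inside of a far larger heart, with no needle track to tear. I will order as written, confirm backup pacing, map the His signal and ablate the junction normally. Since ablation outcomes are uneven between groups, I will check our first pig for returning conduction before scheduling the others.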